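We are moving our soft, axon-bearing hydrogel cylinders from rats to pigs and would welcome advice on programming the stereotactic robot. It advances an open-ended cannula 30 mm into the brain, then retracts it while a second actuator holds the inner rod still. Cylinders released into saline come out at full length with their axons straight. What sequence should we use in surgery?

Add a pause at depth to open a protective sleeve. Unlike saline, brain can wedge into the advancing cannula and squash the cylinder before release. Heat-seal close-fitting polymer tubing, shorten the seal to 0.5 mm, cut three lengthwise slits through it, and slip it, sterile, over the loaded cannula. Program the robot to descend and hold while you pull the sleeve back to burst the seal. Then retract with the rod stationary. Support is only qualitative and from rats, so tune the seal in gel and verify graft structure immediately after pilot implants.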